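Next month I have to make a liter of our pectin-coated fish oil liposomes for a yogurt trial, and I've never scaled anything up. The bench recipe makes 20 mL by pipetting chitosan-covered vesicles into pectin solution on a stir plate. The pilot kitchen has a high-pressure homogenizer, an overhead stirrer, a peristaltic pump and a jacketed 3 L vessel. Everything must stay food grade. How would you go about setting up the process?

I'd keep your bench concentrations, ratios and pH, and add the chitosan-coated vesicles quickly to pectin in the 3 L vessel. Use the homogenizer only for the bare liposomes, starting with three passes at 500 to 800 bar with cooling, because homogenizing afterward can damage the coating.

Dissolve the pectin the day before in warm, low-calcium water. Coat the liposomes by pouring them quickly into stirred chitosan, then match both liquids to your bench pH, typically 3.5 to 4.5. Feed the vesicles into the pectin within seconds, as fast as the stirrer can disperse them, through a wide funnel ending beside the impeller. Slow pumping can let early, already negative vesicles bind later, still positive ones. Stir at roughly 400 to 600 rpm without drawing in air, and continue for 30 minutes afterward.

Run 200 mL first, then a full rehearsal, comparing size and overnight settling with a bench batch. The best rate is uncertain in viscous pectin at this scale, so try both a quick pour and a pumped feed at 200 mL. If flocs appear, dilute the feed and check for excess chitosan, which precipitates with pectin, then try both lower and higher pectin concentrations. Pooling five good 200 mL batches is a sound fallback.

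Oxidation may be your biggest problem, so add mixed tocopherols to fresh oil, keep the jacket cool, and store refrigerated under nitrogen. Use food-grade ingredients and tubing, replace any solvent film step with direct lecithin hydration, and confirm your chitosan is permitted locally. Sanitize the equipment, pasteurize the starting liquids, and make the batch within two days of use. Stir it in after fermentation, trying one cup first because calcium and casein can cause graininess.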